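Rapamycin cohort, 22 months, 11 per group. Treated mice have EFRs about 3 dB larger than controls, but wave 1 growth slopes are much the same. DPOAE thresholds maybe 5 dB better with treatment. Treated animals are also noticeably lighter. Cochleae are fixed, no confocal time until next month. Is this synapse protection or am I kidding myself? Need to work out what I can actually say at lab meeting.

You may have a real effect, but you can't call it synapse protection yet. My best bet is modestly better outer hair cell function. A 3 dB EFR gain is about 40% in amplitude, but 5 dB better sensitivity could contribute, and lighter mice can give larger potentials. Similar wave 1 slopes are only weak evidence against a synaptic difference, as they are noisy enough to miss a moderate one with 11 per group.

Before the meeting, pull out wave 1 amplitude at 60 dB SPL, if it is measurable in these old ears. It tends to track broad age-related synapse loss better than slope or amplitude at 80 dB. Plot it and the EFR against DPOAE threshold and weight, and see whether the treatment effect survives adjustment for each, with one value per mouse. Weight may be hard to separate from treatment, but a pure size effect should enlarge wave 1 at all levels too. If you have a level series, also compare at equal levels above threshold. A surviving EFR advantage near 1 kHz modulation points toward the nerve, especially if wave 1 at 60 dB agrees, whereas one confined to low rates could be central.

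You could say, "Treated mice have EFRs about 3 dB larger, possibly better DPOAE thresholds and similar wave 1 growth. They are also lighter. This suggests better auditory function, and synapse counts are coming next month." Show individual animals and confidence intervals, including for the 60 dB amplitudes.

Meanwhile, store the cochleae in PBS with azide at 4°C and blind the labels. Plan to count paired CtBP2 and GluA2 puncta, plus outer hair cells, at the EFR carrier frequencies.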